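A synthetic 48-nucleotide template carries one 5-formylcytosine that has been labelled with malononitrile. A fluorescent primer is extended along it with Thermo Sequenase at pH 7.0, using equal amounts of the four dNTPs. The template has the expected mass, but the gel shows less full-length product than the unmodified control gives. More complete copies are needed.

Change the mix to 37.5 µM dATP and 150 µM dGTP, with dCTP and dTTP at 75 µM each. Allow two hours at 60 °C.

Although the adduct is known for reading as T, supplementing dATP makes matters worse. At this pH the enzyme places either A or G opposite it, and pauses after A. Excess dGTP sends more strands down the productive route.

Compare stalled and full-length bands without terminator. If pausing remains strong, reduce dATP:dGTP further, watching for new stops from dATP shortage. Retest for other enzymes, pH values or longer templates.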